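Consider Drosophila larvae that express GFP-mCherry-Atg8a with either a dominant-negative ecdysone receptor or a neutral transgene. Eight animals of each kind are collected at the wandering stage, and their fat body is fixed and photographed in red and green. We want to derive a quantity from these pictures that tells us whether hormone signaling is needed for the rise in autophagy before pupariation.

Each autophagosome carries both fluorophores into a lysosome, where acidity extinguishes only GFP. Provided the labeled vesicle persists, delivery therefore produces a red-only punctum.

That condition appears to fail in garland nephrocytes, where rapid reporter breakdown makes falling whole-cell GFP the better sign of autophagy, although findings vary and need local controls. Here the tissue is fat body, which retains large labeled vesicles, so conventional scoring follows.

For each animal, calculate red-only puncta divided by cell area, checking that Atg5 knockdown suppresses them. Lower values than in controls indicate reduced flux.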